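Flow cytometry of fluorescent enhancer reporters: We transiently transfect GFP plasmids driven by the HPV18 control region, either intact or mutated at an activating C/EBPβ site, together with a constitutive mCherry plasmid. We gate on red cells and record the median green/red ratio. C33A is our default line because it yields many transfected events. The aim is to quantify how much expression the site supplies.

1. Reconsider the default line before booking the cytometer. Expect overlapping mutant and wild-type histograms in C33A, even for a mutation that dims HeLa or keratinocytes about fourfold. Collecting more events cannot reveal activation that never happened.

2. Blot candidate hosts for BRM, BRG1 and C/EBPβ. C33A largely lacks the first two, both SWI/SNF ATPases, which is the suspected but unconfirmed cause. A higher ratio of activating LAP to inhibitory LIP isoforms may also favor larger effects.

3. Run wild type, your mutant and a validated activating-site mutant in both HeLa and your preferred line. Accept a host only if the validated mutant shifts downward. This is the decisive step, because results vary among labs and your cells may differ.

4. Do not qualify a host by overexpressing LAP. The promoter can respond even in C33A, possibly by an indirect route.

5. Estimate the shift in the accepted host from independent transfections, since cells within one tube are not independent experiments. Name the line in your conclusion, because the value applies to it.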